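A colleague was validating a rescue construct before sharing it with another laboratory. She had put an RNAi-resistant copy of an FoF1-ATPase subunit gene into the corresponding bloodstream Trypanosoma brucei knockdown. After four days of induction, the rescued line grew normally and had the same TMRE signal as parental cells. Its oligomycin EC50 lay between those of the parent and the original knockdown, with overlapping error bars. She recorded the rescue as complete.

Bloodstream trypanosomes need only a fraction of their ATPase to grow and stay polarized, so a poor rescue can look perfect. Oligomycin adds little here. With only about a twofold gap expected between normal and strongly depleted cells, partial and full recovery are hard to distinguish.

She should repeat the comparison with carboxyatractyloside. Blocking ATP import through the ADP/ATP carrier can widen that gap to tenfold or more. Support for this is limited and does not cover rescue experiments, so her original knockdown must first show a clear shift.

For the parent, knockdown and rescue, she should plate induced and uninduced cells side by side with separate drug-free controls. Ten threefold-spaced doses, reaching millimolar levels if solubility allows, should cover the resazurin curves. She can then compare log[EC50(uninduced)/EC50(induced)] across replicates.

A rescue that remains outside parental variation is suspect, although the ratio cannot give a percentage of recovery. Before writing "complete," she should also show restored monomers and dimers on blue native immunoblots, normal carrier levels, and normal ATP-driven polarization with safranin O.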